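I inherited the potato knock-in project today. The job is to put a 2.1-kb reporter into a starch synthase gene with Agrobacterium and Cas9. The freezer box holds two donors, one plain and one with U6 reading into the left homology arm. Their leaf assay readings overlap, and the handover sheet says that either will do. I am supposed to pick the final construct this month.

What has actually been ruled out? Only U6 reading forward from the left. Reading backward from outside the right arm, it might still give severalfold more knock-in. My insert's length is no reason to swap promoters, since partial transcription may open the duplex, and going plain risks getting no lines.

I'll build that third donor and infiltrate all three with identical Cas9 and guides on three separate occasions, dividing day-two signals by the plain donor's. Evidence for the better end is sparse, so I'll let those ratios decide.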